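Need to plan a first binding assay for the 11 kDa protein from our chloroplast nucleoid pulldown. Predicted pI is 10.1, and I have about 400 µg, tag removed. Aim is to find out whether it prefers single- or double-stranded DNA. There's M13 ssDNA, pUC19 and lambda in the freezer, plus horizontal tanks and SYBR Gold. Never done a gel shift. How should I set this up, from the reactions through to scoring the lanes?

Titrate against M13 and linearised pUC19 separately, then mixed. Use 50 ng of each DNA in 20 µL of 20 mM Tris pH 7.5, 50 mM NaCl, 1 mM EDTA and 5% glycerol. Try zero and 0.1 to 6.4 µM protein in doublings (1 µM is 11 ng/µL), for 20 minutes at room temperature.

Load without SDS or dye onto 0.8% agarose in cold 0.5x TBE. Run at 4 V/cm for about 90 minutes, then post-stain with 1:10,000 SYBR Gold.

Score free band loss, since basic proteins often aggregate DNA in wells. Count M13 running ahead of its control as bound too, since some small basic proteins compact ssDNA circles. Whichever free band is half gone at lower protein is preferred, most convincingly in the mixture. If they tie, repeat at 150 and 300 mM NaCl. If M13 only smears or sticks, try 20 ng with 100 mM NaCl and 1 mM MgCl2 replacing EDTA. Add 0.5% SDS to a duplicate top dose, where restored bands exclude degradation.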